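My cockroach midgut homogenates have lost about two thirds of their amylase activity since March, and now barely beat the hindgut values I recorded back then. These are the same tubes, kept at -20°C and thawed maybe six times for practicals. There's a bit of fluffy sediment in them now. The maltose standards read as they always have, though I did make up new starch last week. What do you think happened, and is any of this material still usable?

Most likely the amylase has been damaged by repeated thawing and months at -20°C, helped along by the gut's own proteases. The fluffy sediment fits with aggregated protein. The new starch is the other suspect, since maltose standards only check the colour reagent and readings.

One afternoon should separate the two:

1. Prepare fresh homogenate from two or three midguts, exactly as in March, and assay it beside the old material with the new starch.
2. If the fresh extract gives roughly March values, storage is the cause.
3. If it is also low, remake the starch from the original powder if possible, boiling until dissolved and checking concentration, pH and chloride. Then retest both extracts. If both stay low, check the buffer and bath temperature.

If the starch was responsible, your tubes may be fine. Otherwise, they will still do for demonstrating starch digestion or pH effects. Spin for five minutes at about 10,000 g in the cold, and incubate the supernatant two to three times longer, checking that the reaction stays linear. Don't use them to compare gut regions, which needs midgut and hindgut prepared together and stored alike.

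Next time, clarify the homogenates and freeze aliquots sized for one practical at -80°C, or keep them in 50% glycerol at -20°C.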